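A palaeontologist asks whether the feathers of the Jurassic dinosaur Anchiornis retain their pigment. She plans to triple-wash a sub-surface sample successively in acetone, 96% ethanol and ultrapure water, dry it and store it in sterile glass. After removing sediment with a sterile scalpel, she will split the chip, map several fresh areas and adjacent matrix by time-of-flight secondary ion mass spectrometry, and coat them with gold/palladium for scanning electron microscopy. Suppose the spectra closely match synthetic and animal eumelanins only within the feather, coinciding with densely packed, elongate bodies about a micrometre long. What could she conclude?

I start with what separates the fossil from the standards: burial, a mineral setting and handling. Minerals can alter ion yields, and adjacent rock is an imperfect blank for an organic film. Still, those effects would have to create a whole eumelanin fragment pattern precisely within the feather, in several areas. They are much more likely to degrade a match than to make one. Washing and fresh splitting make contamination similarly implausible, and the metal coating comes after the spectra.

Could the bodies be bacteria? Their size and shape alone would allow that, and some microbes make melanin. But I would need a dense population of melanized rods, confined to the feather and chemically matching animal eumelanin. Feathers already contain packed, elongate, eumelanin-rich organelles of this size, so microbes are a much less economical explanation.

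I think she could conclude, with good confidence, that the sampled feather retains original eumelanin, probably somewhat altered by burial, in fossil melanosomes. The strength of the case is that chemistry and structure coincide. This suggests dark pigmentation at the sampled spot, although it does not establish the exact hue or the pattern of the whole plumage.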